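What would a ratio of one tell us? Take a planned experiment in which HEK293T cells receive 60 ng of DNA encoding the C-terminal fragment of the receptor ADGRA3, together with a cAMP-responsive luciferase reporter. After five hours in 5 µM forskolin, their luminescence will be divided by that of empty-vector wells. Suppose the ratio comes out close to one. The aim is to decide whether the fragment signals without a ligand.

Start with the source of the light. The reporter follows cAMP, which adenylyl cyclase makes. Forskolin and the G protein Gs stimulate this enzyme, and Gi/o proteins inhibit it. As rough bookkeeping, write

R = receptor luminescence / matched vector luminescence ≈ 1 + S − I,

where S and I are the Gs-dependent and Gi/o-dependent contributions. A ratio of one requires only that S equal I. For this fragment in HEK293T at 5 µM forskolin, both are present and nearly cancel. One reading cannot determine two unknowns, so we need more conditions.

First, shift the balance. Titrate receptor DNA at 0, 5 and 50 µM forskolin for five hours. In HEK293T, the fragment raises the signal without forskolin and lowers it at 50 µM. Background cyclase stimulation probably helps decide which term wins, but a difference in assay format could contribute to that reversal, so keep one protocol throughout.

Second, reduce I. Run every condition with and without pertussis toxin's S1 subunit, which uncouples Gi/o except Gz. In a 96-well plate, give each well 30 ng reporter, 0–100 ng receptor, 10 ng S1 plasmid where required, and vector to 140 ng. Match each denominator for total DNA and treatment. At 5 µM, S1 exposes a modest rise with the fragment in these cells.

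Third, exclude a failed assay, which also gives a ratio of one. Verify surface expression and include known Gs and Gi receptors.

Fourth, if the direction reverses or S1 exposes a rise, remove S to confirm masking. Compare Gαs/olf knockout and parental cells at 5 µM. In HEK293A, knockout reveals modest inhibition by the fragment but cuts the forskolin response roughly tenfold, so normalize within each line.

The other outcomes follow from the same equation. A rise alone that ignores S1 calls for a knockout test of Gs. Suppression alone that S1 flattens is reported as Gi/o activity. Only when everything stays flat, with good expression and working controls, should you report no detectable ligand-independent Gs or Gi activity in this assay.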